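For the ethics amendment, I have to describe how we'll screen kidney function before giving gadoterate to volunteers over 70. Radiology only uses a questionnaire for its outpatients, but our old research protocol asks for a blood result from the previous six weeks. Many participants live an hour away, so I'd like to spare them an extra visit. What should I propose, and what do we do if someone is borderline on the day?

Propose a questionnaire plus finger-prick creatinine testing on scan day. Questionnaire-only screening is defensible for gadoterate, but committees often want an eGFR for older volunteers.

1. Screen by phone for kidney disease, dialysis, diabetes and hypertension.
2. Accept an eGFR from the previous six weeks if they've been well since. Otherwise, test on arrival, or through their GP if you lack a device.
3. Proceed at 35 mL/min/1.73 m² or above. Exclude anyone below 30, on dialysis or with suspected acute kidney injury.
4. Treat 30 to 34 as borderline, widening this if your device's error requires it. Send an urgent laboratory sample and inject only if it confirms at least 30. Otherwise, omit contrast or rebook.

Run non-contrast sequences while waiting, agree thresholds with radiology, and include consent to share abnormal results with GPs.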